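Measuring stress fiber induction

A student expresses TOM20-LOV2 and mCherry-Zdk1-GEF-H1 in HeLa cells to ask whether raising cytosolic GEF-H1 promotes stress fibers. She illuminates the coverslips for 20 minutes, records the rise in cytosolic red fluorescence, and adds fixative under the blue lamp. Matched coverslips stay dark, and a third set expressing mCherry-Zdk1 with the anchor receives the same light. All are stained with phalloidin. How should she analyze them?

Confirm release in the illuminated cells, then compare their stress fiber staining with both controls, treating independent experiments as replicates.

The plain TOM20-LOV2 anchor becomes a concern when cargo must return to mitochondria. It tends to aggregate, so GEF-H1 can remain cytosolic long after LOV2 has reverted in darkness. These cells were fixed with the lamp on, however, and nothing in the comparison depends on recapture. The anchor is adequate for this one-way increase, and the student can proceed with her existing constructs and the usual analysis.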